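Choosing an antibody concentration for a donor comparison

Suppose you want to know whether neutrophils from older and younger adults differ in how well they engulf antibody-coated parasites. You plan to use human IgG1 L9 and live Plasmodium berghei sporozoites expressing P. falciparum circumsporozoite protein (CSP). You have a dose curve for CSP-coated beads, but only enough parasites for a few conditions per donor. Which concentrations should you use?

Uptake readings arise when antibody coats a target and engages neutrophil Fc receptors, so a dose curve belongs to one target handled in one way. Bead uptake is clear above 1 µg/mL and largely lost below 100 ng/mL, yet L9 drives robust uptake of these sporozoites at 5 ng/mL. Copying the bead doses would skip that low range entirely. Dense native CSP might capture antibody better, though differences in washing and spinning could also be responsible. Keep beads for ranking antibodies, and find the parasite dose as follows.

1. Start at 5 ng/mL, which works but may not be optimal. Include matched L9 N297G, which still coats parasites but drives no uptake.
2. Spin 10,000 sporozoites with antibody at 2,500 g for 7 minutes, then shake for 25 minutes at 37°C.
3. Add 10,000 neutrophils without washing, spin at 2,500 g for 5 minutes, and incubate for 25 minutes. The assay is working if uptake clearly exceeds the N297G control.
4. Before a full titration, put beads and parasites through this same procedure at 0, 5, 100 and 1,000 ng/mL. Match donor, volume and target count, and keep the control. Watch viability at the higher doses, because some anti-CSP antibodies kill sporozoites directly.
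5. If both targets respond at 5 ng/mL, suspect handling as the cause of the gap and hold it constant. If parasites respond only at higher doses, move your range up.
6. If parasites respond at 5 ng/mL, try 125, 25, 5, 1, 0.2 and 0.04 ng/mL, plus 1 µg/mL. The midpoint and plateau could fall above or below your starting dose, so adjust after this run.

A dose on the plateau could hide differences between donors. Choose one from the rising part of the parasite curve, and use it with identical handling in both age groups.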